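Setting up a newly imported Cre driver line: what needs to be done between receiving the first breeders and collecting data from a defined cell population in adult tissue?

The main job is proving that Cre marks your intended cells in adults, since a reporter cross also labels anything that expressed it during development. Allow six to nine months.

1. Clear quarantine or rederive, and confirm protocol and transfer agreement coverage.
2. Genotype with an allele-specific assay. Check the background, whether the insertion disrupts a gene, and reports of germline recombination.
3. Establish two or three pairings with wild types, usually C57BL/6J. Keep Cre heterozygous and transmit it through the sex with less germline activity.
4. Cross to Ai14 and survey your tissue and other organs. Near-universal labeling suggests germline or early embryonic recombination.
5. Compare labeling with endogenous RNA or protein in at least three adults per sex. Count both the fraction of labeled cells expressing the marker and the fraction of marker-positive cells labeled. Specificity depends on driver and region. In basal forebrain, ChAT-Cre crosses are usually about as specific as adult virus, whereas Vgat-IRES-Cre crosses can also label cholinergic neurons, so prefer virus for that driver there. Results vary between labs and animals, so check your own combination.
6. If the reporter is too broad, deliver a Cre-dependent AAV in adults, wait three to four weeks, and validate again with Cre-negative controls. If the marker itself spans several cell types, add a Flp intersection.
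7. Pilot the actual experiment, including Cre-only littermates. For floxed alleles, confirm deletion in target cells and test ear DNA for unwanted recombination. For CreER, include no-tamoxifen controls.

Keep the maintenance colony free of reporter and floxed alleles, and freeze sperm once the line is validated.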